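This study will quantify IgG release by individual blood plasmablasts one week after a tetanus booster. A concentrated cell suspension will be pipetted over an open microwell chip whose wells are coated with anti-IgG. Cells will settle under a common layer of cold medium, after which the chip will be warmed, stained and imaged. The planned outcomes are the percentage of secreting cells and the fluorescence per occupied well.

Unconjugated anti-IgG will be added to the cells at about 25 µg/mL before they reach the chip. Cold alone permits residual secretion into the shared medium, which would permanently label wells holding non-secretors. The blocker will be gently rinsed away before warming, so that it cannot compete for real signal. Capture will last about 30 minutes, because saturation compresses differences between cells. These settings are borrowed from nanovials, so we will check them with a time course and by comparing empty wells and bright cells with and without blocker.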